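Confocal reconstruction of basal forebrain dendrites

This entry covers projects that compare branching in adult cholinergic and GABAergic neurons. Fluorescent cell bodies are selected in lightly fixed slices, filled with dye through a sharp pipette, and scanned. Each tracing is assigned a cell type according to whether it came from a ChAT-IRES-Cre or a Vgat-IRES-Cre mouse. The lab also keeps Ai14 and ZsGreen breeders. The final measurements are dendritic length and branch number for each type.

The Vgat driver needs special care in this region. A reporter cross retains developmental Cre history and can light up most cholinergic neurons, whose dendrites would then enter the wrong group.

1. Label Vgat mice with a Cre-dependent fluorophore AAV, using about 30 nl at eight weeks. Adult delivery marks only a few percent of cholinergic cells.
2. Leave four weeks before filling or patching, so that expression can build.
3. Use either breeding or virus for ChAT mice. Their specificity is usually comparable, at almost 100% for crosses and around 90% upward for virus.
4. Stain for ChAT whichever you choose, because other labs' results are mixed. In ChAT mice, divide double-positive cells by all fluorescent cells in the sampled area, and aim for 95% or more.
5. Check Vgat labeling by in situ hybridization, which shows whether the cells express Vgat now.
6. Discard crossed animals with obvious ectopic label, since individual mice vary.
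7. Inject Cre-negative littermates to reveal leak. If they fluoresce, lower the titer or change batches.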